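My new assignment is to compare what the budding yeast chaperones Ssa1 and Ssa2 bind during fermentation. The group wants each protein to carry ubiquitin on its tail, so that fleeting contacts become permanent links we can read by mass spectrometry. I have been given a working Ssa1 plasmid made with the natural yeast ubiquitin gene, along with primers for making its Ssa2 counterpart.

First I must install K48R in the fused ubiquitin of both baits and their controls. Merely copying the Ssa1 plasmid risks an almost empty Ssa2 list that I would mistake for biology, because near twins can respond very differently to wild-type ubiquitin. Ssa proteins assist protein disposal, and lysine 48 chains could carry them and their captives into the proteasome. That reasoning is borrowed from limited human cell evidence, so I will run both ubiquitin variants on a blot as a rough check of whether yeast conjugates suffer too.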